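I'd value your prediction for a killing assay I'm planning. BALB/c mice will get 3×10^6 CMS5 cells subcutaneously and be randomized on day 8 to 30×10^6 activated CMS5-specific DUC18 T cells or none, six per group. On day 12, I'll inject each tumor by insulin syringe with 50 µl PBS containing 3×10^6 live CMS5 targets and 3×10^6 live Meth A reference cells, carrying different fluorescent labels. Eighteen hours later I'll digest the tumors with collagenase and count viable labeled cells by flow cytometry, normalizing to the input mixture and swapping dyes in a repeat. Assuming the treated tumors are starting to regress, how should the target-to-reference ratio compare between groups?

DUC18 cells recognize a mutant ERK2 peptide on H-2Kd, which CMS5 presents and Meth A lacks. Both labeled populations share the injection, any leakage and the digestion, so selective loss of CMS5 reports specific killing. Differences in their baseline survival or recovery should also appear in untreated mice.

I do wonder whether six million extra live cells could disturb the tumor. They might alter its size over the following days, but eighteen hours allows roughly one division at most, both groups get the same injection, and you are counting labeled cells. To erase the difference, the injection would have to shut down killing, and that seems unlikely when a regressing tumor, four days after transfer, should be full of active effectors.

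So I expect a clearly lower CMS5-to-Meth A ratio in treated tumors, with controls staying nearer the normalized input value of one, and the same direction after swapping dyes. I wouldn't predict the exact size, but you can express it as percent specific killing: 100 × (1 − treated ratio/control ratio).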